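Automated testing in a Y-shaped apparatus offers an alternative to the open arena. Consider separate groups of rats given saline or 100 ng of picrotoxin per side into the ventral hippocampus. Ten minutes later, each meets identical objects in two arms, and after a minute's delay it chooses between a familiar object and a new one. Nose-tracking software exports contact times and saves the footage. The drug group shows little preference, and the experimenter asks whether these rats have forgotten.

Contact times cannot distinguish forgetting from the effects of seizure activity. Ventral picrotoxin can produce seizure signs in most rats at the reputedly subconvulsive 150 ng, and even at 100 ng, without shock or water restriction. It can also reduce initial exploration. These are leading explanations for the lost preference and must be examined first.

Begin with the footage. Score wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. Signs typically start 5–30 minutes after infusion, so in future runs watch the waiting period as well. Clean footage cannot exclude nonconvulsive seizures, which requires electrophysiology.

Next, pilot lower doses if signs appear. Dorsal infusions tend to be better tolerated, so doses do not transfer between sites. The evidence comes largely from males of one strain, and other laboratories' results are mixed, which makes a local check essential.

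Fix exclusions before analysis, including convulsions and less than 5 seconds of exploration in either phase. Tabulate signs for every infused animal, and ask whether retained rats with more signs perform worse.

Then compare sample exploration and virtual line crossings between groups. About 30 seconds of sampling suggests adequate exposure, but reaching it does not cancel a group difference.

Calculate (novel − familiar)/(novel + familiar) and compare the groups directly. Test the treatment-by-object interaction on raw times, followed by each object alone. More attention to the familiar object suggests forgetting, whereas less attention to the new one may mean altered novelty processing.

Include muscimol inactivation with testing order counterbalanced, since dorsal silencing can impair recognition after just one minute. Ventrally, 250 ng may spare performance, while 500 ng risks nonspecific effects. Impairment under disinhibition alone suggests disturbance of connected regions.

Finally, reserve a memory claim for deficits that persist without signs or reduced sampling. Describe anything else as impaired novelty preference, stating the confounds.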